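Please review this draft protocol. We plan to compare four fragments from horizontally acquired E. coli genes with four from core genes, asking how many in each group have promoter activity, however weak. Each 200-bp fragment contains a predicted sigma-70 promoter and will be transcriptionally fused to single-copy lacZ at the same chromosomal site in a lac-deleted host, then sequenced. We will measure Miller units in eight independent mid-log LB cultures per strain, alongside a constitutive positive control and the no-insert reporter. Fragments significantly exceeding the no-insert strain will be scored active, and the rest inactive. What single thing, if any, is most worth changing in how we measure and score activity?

We begin with the DNA. A single copy at one site, verified by sequencing, removes copy number, position and cloning errors as explanations, and the lac deletion removes host enzyme. At the far end, eight independent cultures should resolve fairly small differences in Miller units. A fluorogenic substrate would lower the detection limit, but that helps only if we know what an inactive fragment ought to read.

So we ask where the no-insert signal comes from. Beyond the assay blank, some polymerases enter from upstream or start at cryptic sites near the reporter. Once we insert 200 bp, those from upstream must cross new sequence, where they may stall or terminate. Transcripts that get through carry a different leader, which can change their stability and translation. An insert can therefore lower or raise the background without initiating anything. If it removes more background than its weak promoter adds, we score a real promoter inactive. If it stabilizes read-through RNA, we may score a dead one active. An upstream terminator would reduce this, but with a criterion of "however weak", even residual background matters, and replication only makes the offset more significant.

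Would those errors fall evenly on our groups? We cannot assume so. Horizontally acquired DNA tends to be AT-rich and to bind H-NS, so its effect on passing transcription may differ systematically. With four fragments per group, one wrong call moves the result by 25 percentage points.

We need a baseline that keeps the fragment but loses its initiation. Changing two or three key bases in the predicted −10 element does that while leaving the rest almost intact. It could miss a second promoter elsewhere in the fragment, so the call applies to the predicted one.

The risk most worth removing is misclassification against the no-insert baseline. We should build a matched −10 mutant of each fragment and score its promoter active when the intact version significantly exceeds its own mutant.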